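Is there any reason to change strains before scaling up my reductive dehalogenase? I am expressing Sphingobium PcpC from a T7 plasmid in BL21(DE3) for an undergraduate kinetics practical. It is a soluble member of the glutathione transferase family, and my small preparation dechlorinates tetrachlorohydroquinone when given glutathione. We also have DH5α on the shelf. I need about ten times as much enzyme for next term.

Stay with BL21(DE3). The host becomes a concern for reductive dehalogenases that must acquire cobalamin and two [4Fe-4S] clusters. Those can do much better under trc in DH5α, especially with a high-copy B12 uptake plasmid. Your enzyme uses glutathione and needs neither cofactor, so that problem cannot arise.

Grow a little over ten times the volume with the same aeration and induction conditions, and purify as before. Keep a reducing agent present to protect the catalytic cysteine, confirm that specific activity matches your small batch, and freeze aliquots for the class.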